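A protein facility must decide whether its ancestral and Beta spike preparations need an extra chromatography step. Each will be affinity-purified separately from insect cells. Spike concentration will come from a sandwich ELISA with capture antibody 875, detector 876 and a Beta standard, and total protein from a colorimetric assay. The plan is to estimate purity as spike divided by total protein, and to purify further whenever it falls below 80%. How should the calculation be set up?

Begin with what the plate measures. Let Beta spike at concentration C give signal f(C). A variant with a constant relative response r gives f(rC). Reading that signal from the Beta curve returns

apparent concentration = rC.

If total protein is T, true purity is P = C / T, and so

apparent purity = rC / T = rP.

For Beta prepared like the standard, r is about one. For purified insect-cell ancestral spike with these antibodies, r is about a quarter, even though each antibody binds it well on its own. A completely pure ancestral preparation would thus appear roughly 25% pure, and no further chromatography could bring it to 80%.

Dilution cannot reveal the error. A sample diluted d-fold reads rC / d, and multiplying by d returns rC every time. Replicates share the same r, and on a logarithmic concentration axis the factor only shifts the curve sideways, leaving it parallel.

The factor disappears when the standard shares it. An ancestral standard of known concentration S gives f(rS), so a sample with the same signal has rC = rS, and therefore C = S. This requires S to be known independently of the ELISA, which leads to the procedure.

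1. Obtain intact, highly purified standards of both variants, expressed and handled like the samples. Keep them from heat damage, which also lowers readings.
2. Determine their concentrations by A280.
3. Run duplicate dilution series of standards and samples on one plate, and fit a curve for each variant.
4. Confirm recovery on each curve with another preparation of known concentration.
5. Obtain C for each sample from its matching curve, correct for dilution and divide by T.

Add the chromatography step for any preparation whose purity, calculated this way, is below 80%, and leave the process unchanged for the rest.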